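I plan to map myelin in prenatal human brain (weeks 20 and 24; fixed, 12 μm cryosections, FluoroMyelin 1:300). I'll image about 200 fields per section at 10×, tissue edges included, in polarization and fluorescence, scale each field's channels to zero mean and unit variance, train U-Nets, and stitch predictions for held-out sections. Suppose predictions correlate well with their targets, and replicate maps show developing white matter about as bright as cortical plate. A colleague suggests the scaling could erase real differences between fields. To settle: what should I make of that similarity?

The similarity says nothing reliable about relative myelin content, and the colleague is right. Scaling each field to zero mean and unit variance removes the brightness differences that the map is meant to show.

A 10× field is roughly a millimetre across, so many fields will lie almost wholly within white matter or cortical plate. Each ends up averaging zero, even if one was originally several times brighter. Contrast survives within fields that span a boundary, while edge fields are distorted because empty background pushes the tissue values upward.

Good correlations offer no reassurance, since the targets were scaled the same way and correlation ignores offset and gain. Replicates simply repeat the flattening. There is little cerebral myelin at 20 to 24 weeks, so the regions could truly be similar, but these maps would look much the same either way.

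Compare the regions first in raw, background-corrected FluoroMyelin images taken at identical settings. Then retrain with one fixed scaling per channel, calculated from tissue pixels across the training set, and restitch.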